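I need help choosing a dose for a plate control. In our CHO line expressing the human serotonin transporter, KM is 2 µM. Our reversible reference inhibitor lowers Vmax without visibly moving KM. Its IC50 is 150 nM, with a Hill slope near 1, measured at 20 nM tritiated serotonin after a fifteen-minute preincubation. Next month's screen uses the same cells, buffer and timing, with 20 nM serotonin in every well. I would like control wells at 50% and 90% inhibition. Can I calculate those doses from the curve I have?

The detail that settles this is that your curve and your screen both use 20 nM serotonin. You can calculate the doses directly.

A lower Vmax with a seemingly steady KM calls for more care when someone carries an IC50 from low substrate to high substrate. Heavy transport builds up the inward-facing state, and an inhibitor that favors it becomes more potent. Your transporters will have the same distribution of conformations in the screen as they had in the titration. Any state preference is already included in your 150 nM, so you have no need for curves at other serotonin concentrations.

Here is how I would proceed.

1. Calculate each dose from [I] = IC50 × p/(1 − p), where p is the desired fractional inhibition. This form applies because your Hill slope is near 1. It gives 150 nM for 50% inhibition and 1.35 µM for 90%.

2. Prepare both doses from one stock, and match their final solvent concentration to that of the screening wells.

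3. Put replicates of each dose on every plate, together with vehicle wells for total uptake and fully blocked wells for background.

4. Keep the fifteen-minute preincubation and your established uptake time, which should lie within the linear range.

5. Calculate percent inhibition as 100 × [1 − (sample − background)/(vehicle − background)], using the controls from the same plate.

6. Run your usual pilot plate and set acceptance limits from the scatter among replicates. Track the 50% control throughout the screen, since it will show dilution errors or a deteriorating stock more readily than the 90% control.

In the protocol, record the potency as an IC50 of 150 nM at 20 nM serotonin, along with the cell line, buffer and incubation times.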